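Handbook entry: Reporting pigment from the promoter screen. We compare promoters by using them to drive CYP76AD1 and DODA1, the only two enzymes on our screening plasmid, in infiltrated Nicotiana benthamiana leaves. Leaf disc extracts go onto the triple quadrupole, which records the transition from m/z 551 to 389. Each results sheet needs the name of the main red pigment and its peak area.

These signals arise when the leaf supplies the glucose, probably attaching it at betanidin's position 6 instead of 5. Expect mainly gomphrenin I rather than betanin.

1. Obtain standards of both, because they share this transition and absorb near 538 nm.
2. Confirm that they separate on your column, because identification depends on retention time.
3. Match your peak, then spike each standard separately, because the correct one enlarges it without splitting it.
4. Name the pigment only afterward, because evidence for this expectation is limited and the host enzyme is unidentified.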